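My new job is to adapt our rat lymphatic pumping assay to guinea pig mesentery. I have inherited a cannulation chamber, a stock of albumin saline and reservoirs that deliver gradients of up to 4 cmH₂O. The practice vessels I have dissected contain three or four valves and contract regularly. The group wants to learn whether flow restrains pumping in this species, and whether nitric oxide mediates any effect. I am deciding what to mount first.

I should start with two-valve segments and pilot long ones alongside, with and without 1 mM luminal L-arginine. In rat mesentery, healthy segments with three or four valves rarely respond at these gradients, whereas most short or supplemented ones do. Insufficient shear is the suspected cause. Using only my practice preparations, I could mistake a limitation of the rig for a species difference.

The rat evidence is modest and may not carry over, so I'll include short rat segments as a positive control. After equilibration, every vessel gets two minutes at each inlet/outlet setting of 3/3, 4/2 and 5/1 cmH₂O, followed by a recovery check. Slowing with acetylcholine would support endothelial health without guaranteeing flow sensitivity. Anything seen only with arginine goes down as an enhanced response.

For the mechanism, I'll take separate, unsupplemented vessels that do respond and retest them after 20–30 minutes in 100 µM bath L-NAME. I won't use the arginine group for this, because the substrate competes with the inhibitor and could leave the response intact.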